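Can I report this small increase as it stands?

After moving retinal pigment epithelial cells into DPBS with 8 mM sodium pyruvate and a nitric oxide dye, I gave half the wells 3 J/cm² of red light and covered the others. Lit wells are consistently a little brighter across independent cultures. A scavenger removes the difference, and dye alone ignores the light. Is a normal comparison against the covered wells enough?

Best answer: Yes. Moving cells into saline causes trouble when it leaves them without fuel or when different fuels get treated as equivalent. The red-light response can vanish without substrate and turn negative with succinate. Your lit and covered wells all contain pyruvate, so that concern does not apply, and a modest increase is what you would expect.

Compute 100 × (lit − covered)/covered for each independent culture, then report the mean, confidence interval and raw fluorescence. State the buffer in your methods and describe the increase as applying under those conditions.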